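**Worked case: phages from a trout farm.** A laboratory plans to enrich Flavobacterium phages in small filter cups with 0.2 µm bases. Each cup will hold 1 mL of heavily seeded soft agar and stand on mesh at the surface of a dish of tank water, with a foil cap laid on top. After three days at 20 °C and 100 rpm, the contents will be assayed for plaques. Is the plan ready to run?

**Analysis.** The design assumes that an unsealed vessel stays full because its porous floor is wet. Yet water has two exits from such a vessel, into the air and down to the lower surface outside, and the supply below need not make good the loss.

One or both probably explain why loosely covered filter plates give reduced coliphage titres in broth and fail in soft agar. The cup corresponds to a well, and the foil to a loose lid. Cups are larger and this incubation is cooler, though longer, so failure is a suspicion only. If it occurs, water containing phages will be scored as negative.

**Recommendation.** Replace the foil with adhesive PCR film, bonded to the entire rim without straining the membrane, and enclose the dish in a lidded, Parafilm-wrapped tray. Wicking is unnecessary for phage entry, and sealed plates yield phages even for aerobic hosts.

Validate the cups over water containing a known phage at 10^6 PFU/mL. They should keep their volume, contain detectable phage without hosts, and greatly exceed the reservoir's titre with them. That last result would also show that this host has enough air, and the survey could then begin.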